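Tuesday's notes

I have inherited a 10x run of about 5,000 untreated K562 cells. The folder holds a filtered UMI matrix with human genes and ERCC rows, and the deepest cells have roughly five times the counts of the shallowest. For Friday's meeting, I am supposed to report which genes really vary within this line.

What would these counts look like if nothing varied? My reflex is to fit a dispersion to the ERCCs, but that assumes they share the human genes' noise. In droplets they can be considerably noisier, while endogenous molecules are sampled in nearly Poisson fashion at a given depth. Could I fit the human genes? No, even a cell line has real heterogeneity, and I would be subtracting it.

So I'll strip out the ERCCs before computing cell totals N_i. For counts k_i over n cells, I need M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1), all unlogged. That handles the fivefold depth range and makes my baseline simply V = M. Repeated draws from Poisson(N_i × M) will give me a V/M cutoff at a 5% false discovery rate. Abundant hits should also beat 1 + 0.01 times their mean count.

This hasn't held equally well for everyone, so I'll check that low-count genes hug the diagonal. If highly expressed genes rise above it, I'll leave the baseline alone, remembering that uneven lysis could contribute.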